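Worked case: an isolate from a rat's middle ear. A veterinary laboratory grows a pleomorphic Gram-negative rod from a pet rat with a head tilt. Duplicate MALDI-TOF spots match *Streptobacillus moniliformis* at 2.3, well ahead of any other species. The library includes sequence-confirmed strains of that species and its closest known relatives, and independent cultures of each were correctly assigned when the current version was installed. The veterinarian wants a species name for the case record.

The closest relatives are in this library, and the instrument tells them apart. When they are missing, a sister species can score above 2.0 as *S. moniliformis*, because it shares many protein peaks and has no entry of its own. Diagnostic PCRs may accept it too, leaving only the genus established. Here the relatives competed for the match and lost, so report *Streptobacillus moniliformis* without sequencing. Experience with such false matches varies between laboratories, so consult your own validation records when you meet a similar case.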